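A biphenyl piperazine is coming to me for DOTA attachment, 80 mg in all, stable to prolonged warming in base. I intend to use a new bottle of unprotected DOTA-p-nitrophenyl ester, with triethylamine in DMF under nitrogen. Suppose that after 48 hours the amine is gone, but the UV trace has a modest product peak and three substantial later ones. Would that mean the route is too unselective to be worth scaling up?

I'd be judging a route by counting peaks, with a reagent that has several similar groups left exposed. A set of equivalent sites can produce a whole family of compounds that differ only in how many are occupied. A crowded trace may therefore represent one modification repeated, and what matters is whether it can be undone.

DOTA has three acids left after coupling, and this reagent can give conjugate bearing one, two or three extra p-nitrophenyl groups. They are presumably esters, though how they get there isn't established. They should elute after the product, and their added UV absorbance could make things look worse than they are. I could be abandoning a route that had made the right bond in nearly every molecule.

The trace alone would therefore settle nothing. I'd look for amine + 386.18 + 121.02n, with doubly charged ions 60.5 apart. If the late peaks fit, they are recoverable, because these adducts are known to cleave on warming. I'd stir the unconcentrated, unacidified mixture at 70 °C for 3 hours, cool a sample and rerun it. Free p-nitrophenol wouldn't prove anything, since leftover reagent releases it too. I'd want to see the late peaks vanish and the product rise, then purify by HPLC and decide about scale from that yield.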